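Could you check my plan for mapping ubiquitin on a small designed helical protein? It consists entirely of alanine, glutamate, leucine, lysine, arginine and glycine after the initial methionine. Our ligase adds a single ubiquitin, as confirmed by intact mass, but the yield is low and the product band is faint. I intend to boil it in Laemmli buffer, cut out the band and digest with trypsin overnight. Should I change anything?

Your plan is fine as it stands. A faint band would call for room-temperature denaturation, and perhaps a brief acidic digest, if ubiquitin might be attached through an ester or thioester. Your protein has no serine, threonine or cysteine to form one. Its acceptors are lysines and the amino terminus, and both give amides that tolerate your conditions.

Go ahead with boiling and overnight trypsin, loading as much as you can. Search those amines for +114.0429 Da, allow missed cleavages, and accept a position only when fragments distinguish it from neighbouring lysines.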